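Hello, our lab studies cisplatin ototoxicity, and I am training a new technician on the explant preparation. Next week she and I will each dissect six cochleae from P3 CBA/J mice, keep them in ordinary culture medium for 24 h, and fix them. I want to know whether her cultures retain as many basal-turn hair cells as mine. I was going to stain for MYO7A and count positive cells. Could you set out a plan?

Your MYO7A count is the right measurement. The stain becomes misleading when neonatal mouse explants spend a day in very high-dose cisplatin, which leaves it barely detectable although nearly all the hair cells remain. That fading depends on exposure to the drug. Your twelve cultures will see only ordinary medium, so you can read positive cells as retained hair cells in the usual way.

1. Share the pups between you, ideally taking one ear each from every animal and alternating left and right. Culture all the explants in the same batch of medium for 24 h.

2. Fix them for 25 min in 3% formaldehyde and rinse in PBS.

3. Block for 1 h in PBS made up with 1% BSA, 3% donkey serum and 0.2% saponin.

4. Leave them overnight in anti-MYO7A at 1:100. Wash, apply the fluorescent secondary at 1:100 for 1–3 h, wash again and mount.

5. Take a confocal stack through the hair cell layer at the same basal position in each organ, keeping the acquisition settings constant.

6. Measure 100 μm along the rows and count the MYO7A-positive cells within it, recording inner and outer hair cells separately. Gaps in the rows count as missing cells.

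7. Treat each cochlea as one observation. For each pup, subtract the count in your explant from the count in hers, then calculate the mean difference and its confidence interval.

A consistently lower count in her explants would mean that her preparations are losing more hair cells, and the position of the gaps will help you show her where the tissue is being damaged. Go ahead with MYO7A alone next week, and judge her dissections from the six paired differences in positive cells per 100 μm.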